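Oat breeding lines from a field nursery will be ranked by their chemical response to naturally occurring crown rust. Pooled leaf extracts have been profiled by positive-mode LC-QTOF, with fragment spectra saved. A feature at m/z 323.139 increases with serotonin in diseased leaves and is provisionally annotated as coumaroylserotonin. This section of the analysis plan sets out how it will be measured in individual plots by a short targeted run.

Transitions will come from the oat feature's own acyl ion, since mass and correlation with serotonin cannot distinguish isomers. In beer from Fusarium culmorum-infected malt, an apparent coumaroylserotonin gives cinnamoyl at 131.050 instead of 147.044, its extra oxygen lying on the amine. Whether oats do likewise is unknown. We will subtract the observed acyl ion from 323.139, reading 176.095 as serotonin, 192.090 as oxygenated serotonin or an isomer, and 160.100 as tryptamine. We will tune that fragment on leaf extract and keep the annotation only if spiked standard matches in both retention and acyl ion.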